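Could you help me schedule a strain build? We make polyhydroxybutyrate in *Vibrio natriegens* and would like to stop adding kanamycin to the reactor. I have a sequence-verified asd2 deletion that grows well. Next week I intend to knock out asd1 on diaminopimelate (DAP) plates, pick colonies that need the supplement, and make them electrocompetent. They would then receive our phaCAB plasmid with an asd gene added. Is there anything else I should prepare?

Feeding DAP does not appear to keep *V. natriegens* alive once it loses its own DAP synthesis. Expect your plates to yield no double mutants, and finish the phaCAB plasmid first so that it is already in the cells when asd1 goes.

Poor import is the suspected reason, so richer plates or another editing system are unlikely to help. Your current strain is healthy because it still has Asd1, the only other active isozyme. Your next edit is therefore the one that needs cover.

Begin with the plasmid design. Put asd1 under a constitutive promoter, remove the guide target through synonymous changes, and leave out the flanking regions used as homology arms. Otherwise the editing machinery could attack the copy that keeps the cells alive. Keep kanamycin resistance for now, provided that both the marker and the origin are compatible with your editing plasmid.

Next, transform the asd2 mutant with this construct, and make a second strain carrying empty vector. Run the asd1 deletion in both, maintaining selection for the resident and editing plasmids. Plate the complemented cells on your normal salt-supplemented agar and the control cells on agar with DAP. Getting deletions from the former alone would implicate chemical rescue and clear your editing procedure.

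Skip the search for colonies that need the supplement, because the ones you want will grow without it. Genotype with primers outside the homology arms, sequence the junctions, and verify that the chromosome has lost both asd genes.

Finally, cure the editing plasmid and passage without antibiotics for the length of your seed train and reactor run, scoring the fraction of cells that keep phaCAB.

Do keep the control. The warning comes from unsuccessful builds in a single background, without uptake measurements, and the remedy is borrowed from general work on essential genes.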